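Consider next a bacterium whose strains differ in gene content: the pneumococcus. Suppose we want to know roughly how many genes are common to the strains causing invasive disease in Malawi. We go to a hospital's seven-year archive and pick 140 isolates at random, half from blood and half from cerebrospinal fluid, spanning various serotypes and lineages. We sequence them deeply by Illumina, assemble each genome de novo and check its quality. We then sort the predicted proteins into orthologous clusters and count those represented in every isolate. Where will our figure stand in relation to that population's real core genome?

The count of shared genes can only fall as you add genomes, so it is fair to ask whether 140 is enough. A gene missing from a fraction f of the population will pass as core with probability (1 − f) raised to the power 140. That is less than 0.1% for a gene missing from 5% of strains, about 6% for one missing from 2%, and about 25% for one missing from 1%. Ordinary accessory genes will thus be eliminated almost completely, and those wrongly retained will mostly be present in 99% or more of invasive isolates. Repeated clones don't undermine this, since random sampling represents them at about their frequency in the archive.

A pneumococcus has roughly 2,000 genes, of which something like 1,200–1,600 are shared, depending on definitions. Most of the fall towards that figure occurs within the first few dozen diverse genomes. Further sampling would keep trimming it as rare deletions turned up, but those genes are core for nearly any practical purpose.

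Pulling the other way, one assembly gap or missed gene call removes a real core gene. An independent miss rate of one in a thousand per gene per genome would cost about 13%. With deep sequencing and checked assemblies, however, failures tend to concentrate in the same short or repetitive genes, and partial genes often still join the right cluster. I would roughly expect a loss of a few per cent, perhaps up to ten.

Your figure should land close to the population's real core, probably within about 10%, which is good enough for the rough number you want. Sampling nudges it above a literal core shared by every last strain, while technical misses nudge it down. It applies to the invasive population that hospital serves, and should be a reasonable guide for Malawi so far as similar lineages circulate elsewhere.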